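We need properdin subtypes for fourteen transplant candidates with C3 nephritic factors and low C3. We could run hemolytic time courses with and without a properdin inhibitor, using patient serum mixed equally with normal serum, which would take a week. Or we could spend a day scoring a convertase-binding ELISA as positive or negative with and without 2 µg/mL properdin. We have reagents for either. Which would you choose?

Low C3 might seem to rule out the hemolytic route, but the normal serum replenishes it.

What separates your options is that one observes the behavior you want to name, while the other infers it from binding surviving a single light challenge. Survival is an undemanding test, because half the signal can disappear with no change in the verdict.

With less properdin in the wells than in blood, most antibodies that work only under properdin blockade still score positive. The quicker route would merge these inhibited antibodies with independent ones, and put the wrong subtype in some patients' records if both kinds are present.

Take the week, since staying positive with properdin is no proof of independence. In each condition, wait until control lysis returns to background, then divide patient lysis by that of matching pooled normal serum. Set that condition's cutoff at the healthy donors' mean ratio plus three standard deviations. Independent antibodies pass both ways, inhibited ones only with inhibitor, and dependent ones only without it. Use the ELISA afterwards for support, as a titration including zero, 0.5–4 µg/mL and higher properdin.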